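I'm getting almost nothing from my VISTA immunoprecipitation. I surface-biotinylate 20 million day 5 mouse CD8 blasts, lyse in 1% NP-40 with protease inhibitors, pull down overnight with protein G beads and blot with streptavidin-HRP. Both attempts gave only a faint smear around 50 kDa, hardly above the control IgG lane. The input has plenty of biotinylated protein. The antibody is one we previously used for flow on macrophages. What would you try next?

My best bet is that your blasts have too little surface VISTA, since they can lose it within a day of being split below about 3 million/mL. The smear could be real, as glycosylated VISTA runs around there. Stain blasts and macrophages by flow with this antibody, then immunoprecipitate both side by side.

If only macrophages work, grow new blasts at 3 million/mL or more in 96-well plates, feeding by partial medium exchange. That threshold is approximate, so confirm by flow before biotinylating. Failing that, scale up to 100 million blasts or switch to fresh naive T cells. PNGase F treatment of the eluate should collapse the smear into a sharper band near 35 to 40 kDa.

If both fail, suspect capture, since some hamster and rat antibodies bind protein G weakly. Check the eluate for IgG by Coomassie, and use a bridging antibody if it's missing. If IgG is there, the epitope may not survive detergent, so try an IP-validated clone, or pull down with streptavidin and blot with a Western-validated anti-VISTA.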